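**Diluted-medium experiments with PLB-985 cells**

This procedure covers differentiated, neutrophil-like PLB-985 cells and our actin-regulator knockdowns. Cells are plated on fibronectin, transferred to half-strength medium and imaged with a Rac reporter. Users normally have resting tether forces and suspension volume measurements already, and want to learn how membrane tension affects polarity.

1. Calculate the area ratio as (V/V₀)^(2/3). If it is well below two, expect unchanged force, including in low-tension knockdowns. Surface folds can apparently meet that demand without sustained tightening.
2. Record each cell's tether force before and after transfer. Outcomes differ among laboratories, so every line needs verification.
3. Include an isotonic sham, because fluid exchange itself may disturb readings.
4. Measure volume on plated cells at the same times, because suspended cells may swell differently.
5. Set the smallest meaningful increase beforehand, and gather enough pairs for a confidence interval that could exclude it. Nonsignificance alone leaves modest rises possible.
6. Confirm that Arp2/3 inhibition lowers force in wild-type cells, which shows that the assay detects changes.
7. Convert force F using T = F²/(8π²κ), where κ is bending rigidity. Report this as apparent tension, since it includes membrane–cortex adhesion.
8. Assign polarity changes to tension only when tension measurably changed. Swelling may also rescue cells through shape, curvature or osmotic effects, so use confinement as an independent test.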